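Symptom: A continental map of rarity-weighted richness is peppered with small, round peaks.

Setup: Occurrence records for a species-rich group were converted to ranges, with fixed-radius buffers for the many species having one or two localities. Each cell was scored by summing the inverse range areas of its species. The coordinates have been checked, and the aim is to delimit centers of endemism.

Cause: A species recorded once usually occupies far more land than its buffer. Dividing by that small area concentrates an excessive weight on the collecting site.

Fix: Retain all species and replace 1/A with 1/(A + c), where A is range area. Begin at c = 60,000 km², roughly twenty times the area of a 30-km buffer. Redraw at 0, 5,000, 15,000, 30,000 and 120,000 km² as well. Adopt the smallest constant that removes most buffer-sized peaks without losing well-established small centers, and list the centers sensitive to it. This inspection matters because the default has not been tested against true ranges.

If the peaks persist: Check the scale of your correction. A floor of one or two buffer areas is much too weak. Halving and doubling a small constant proves little, because all three maps can contain the same artifacts.

If the map resembles plain richness: Reduce c. Ranges far below it get nearly equal weights, so regional maps and poor dispersers with truly tiny ranges may need less.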